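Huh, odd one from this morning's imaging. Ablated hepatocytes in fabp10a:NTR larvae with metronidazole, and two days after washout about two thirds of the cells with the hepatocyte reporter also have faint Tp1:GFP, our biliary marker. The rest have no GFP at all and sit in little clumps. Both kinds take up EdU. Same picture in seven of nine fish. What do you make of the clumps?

My best bet is that the clumps are hepatocytes that survived ablation and are dividing locally. The faint GFP cells fit biliary-derived hepatocytes still carrying leftover protein. Both routes can operate after incomplete ablation, and both would take up EdU.

The other good possibility is that the clumps are also biliary-derived but converted earlier or divided more, losing their GFP. To separate these:

- Image the same fish at washout, 24 and 48 hours. Intact, GFP-negative hepatocytes that grow into clumps indicate survivors, whereas green patches that fade indicate conversion. Fix a few siblings at washout for a nuclear stain, since debris stays fluorescent.
- Stain today's fish with anti-GFP if you still have them. Weak signal in the clumps, above that in unablated hepatocytes, favours dilution.
- If it's still ambiguous, use the longer-lasting Tp1:H2B-mCherry, or trace with Tp1:CreERT2 and a switch reporter, giving 4-hydroxytamoxifen before ablation. Check labelling efficiency before trusting negative clumps.

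If they are survivors and you want purely biliary regeneration, use fresh 10 mM metronidazole for a full 36 hours in the dark, in larvae sorted for bright, even NTR expression. Should clumps persist, immature cells may be escaping because they don't yet express NTR, which more drug won't fix. That's uncertain in liver, but you can test it by starting later, once EdU uptake in untreated livers has fallen. If it's dilution, just score earlier.

Look back at the other two fish as well. Smaller livers with GFP throughout would suggest that they simply had more complete ablation.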